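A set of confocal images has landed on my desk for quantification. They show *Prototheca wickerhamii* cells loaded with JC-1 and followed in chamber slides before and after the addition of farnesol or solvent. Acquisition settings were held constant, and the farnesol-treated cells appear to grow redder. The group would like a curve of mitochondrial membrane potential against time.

What can I honestly put on the vertical axis? Following individual cells still leaves me relying on the dye. In this alga, JC-1 can turn redder with CCCP, an uncoupler that should remove the potential. That is a limited observation from cytometry, but changing to a microscope does not validate the stain.

I need a session with parallel solvent, farnesol and graded CCCP chambers, loaded and imaged identically, plus treated chambers without dye. After subtracting background, I will calculate red/green per cell, summarize by replicate, and divide by the solvent value at each time. I will keep the single-channel traces too.

The CCCP curve decides the interpretation. If it drops distinctly under 1, I can provisionally take redder to mean more polarized, then seek confirmation from another probe with a working uncoupler control. If it stays level, climbs or cannot be obtained, neither direction is justified, even if farnesol follows it exactly. Matched permeability and oxidation stains would add context only.

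Meanwhile, I will label the axis "relative JC-1 ratio" and note that the assay is unvalidated and can respond paradoxically in this species.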